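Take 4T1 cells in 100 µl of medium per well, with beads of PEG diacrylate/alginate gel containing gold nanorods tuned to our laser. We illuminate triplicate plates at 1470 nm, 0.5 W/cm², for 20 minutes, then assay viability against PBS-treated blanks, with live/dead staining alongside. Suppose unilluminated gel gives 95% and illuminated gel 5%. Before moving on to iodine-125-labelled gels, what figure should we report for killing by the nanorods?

The tempting calculation subtracts 5% from 95% and credits the nanorods with 90 percentage points of killing. That requires everything else in the well to be nearly transparent to the laser, including the water in the medium and gel.

At 1470 nm, water has a strong absorption band, with a coefficient of roughly 25 to 30 per centimetre. Assuming a 96-well plate, 100 µl forms a layer about 3 mm deep, and over 90% of the light is absorbed in the first millimetre. A well of 0.32 cm² receives about 0.16 W, or 190 J over 20 minutes, while its contents need only about 0.42 J to warm by one degree. Initial heating is therefore roughly 20 °C per minute. Heat loss will limit the rise, but a plateau tens of degrees above the starting temperature is plausible, and 20 minutes near 50 °C kills most cells. Evaporation could add osmotic injury.

The nanorods can add little total heat when water already absorbs essentially the whole beam. With illumination from above, submerged beads may receive hardly any light. Toxicity from residual acrylate or nanorod surfactant is a minor concern by comparison, since unilluminated gel leaves 95% viability. Live/dead staining confirms death without identifying its cause, and PBS blanks do not isolate laser heating unless they are identically illuminated.

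No figure for nanorod killing should be reported from this comparison. The supported statement is that gel plus illumination reduced viability from 95% to 5%, probably mostly through water heating. Before the iodine-125 work, nanorod-free beads and medium alone should be illuminated identically, with temperatures recorded. Both will probably show heavy killing, and only the excess over nanorod-free gel can be credited to the rods. A cleaner test would use rods and a laser matched near 808 or 1064 nm, where water absorbs far less.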